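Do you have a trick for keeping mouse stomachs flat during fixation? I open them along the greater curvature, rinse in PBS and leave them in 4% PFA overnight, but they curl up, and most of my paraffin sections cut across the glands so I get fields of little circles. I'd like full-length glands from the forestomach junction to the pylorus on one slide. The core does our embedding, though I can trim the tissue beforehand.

Pin the stomach flat before it touches fixative, then cut it into strips and have the core embed them on edge. The circles come from sectioning parallel to the mucosal surface, so even a perfectly flat stomach will give them if it's embedded face down.

1. Open along the greater curvature as usual, keeping a little forestomach and duodenum as landmarks, and rinse in cold PBS.
2. Spread it mucosa up on dental wax, cork or a silicone-lined dish. Use six to eight fine pins around the edge, pulling just enough to remove the folds, since overstretching distorts gland height. Small snips in the forestomach help it lie flat.
3. Fix it pinned overnight at 4°C in plenty of PFA. If you use cork, float it with the tissue facing down.
4. Rinse, unpin and move it to 70% ethanol. With a fresh razor blade, cut two or three strips about 2 to 3 mm wide, running from the forestomach junction through the corpus and antrum to the pylorus. Press straight down, because that cut becomes your section plane. Stay to either side of the lesser curvature, where there is very little corpus.
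5. Lay the strips between biopsy sponges in the cassette so that they stay straight during processing without being crushed.
6. Tell the core, "Embed on edge, long cut face down, strips parallel, to show all layers of the wall." Include a sketch, and mark the face you want sectioned with tissue dye.
7. Ask for one H&E at 4 to 5 µm before they cut the rest. You should see continuous glands from pit to base, with muscle beneath them.

If you have nothing to pin onto, press the serosal side onto filter paper and fix it between sponges, which works nearly as well and is faster for large batches. Your existing blocks may be salvageable too, as the core can melt them down, cut strips from the straighter parts and re-embed them on edge.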